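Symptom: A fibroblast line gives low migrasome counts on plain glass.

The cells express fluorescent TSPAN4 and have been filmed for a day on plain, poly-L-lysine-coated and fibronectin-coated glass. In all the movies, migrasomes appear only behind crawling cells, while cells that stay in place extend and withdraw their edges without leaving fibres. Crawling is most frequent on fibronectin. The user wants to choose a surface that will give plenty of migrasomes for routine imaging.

Use fibronectin, the usual coating for this job. It supports integrin attachment and crawling, which draw out the retraction fibres on which migrasomes grow.

Selecting a surface by migration can mislead when cells have a second way of making migrasomes. Primary human mesenchymal stromal cells, for example, leave productive fibres as their edges retreat even when the cell goes nowhere, and they can give higher counts on poly-L-lysine. In these fibroblast movies, however, stationary cells leave no fibres on any of the surfaces. Production depends on crawling, so migration is a sound guide.

Coat the glass at the fibronectin dose used for filming, and plate at a density that leaves each cell room to move. Use the movies to pick a time when attached migrasomes are plentiful. Frame each image to include the full trail, and examine the fibres along their length, at junctions and at their ends. Count attached migrasomes per cell, keeping a separate tally of detached ones. No wider coating screen is needed.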